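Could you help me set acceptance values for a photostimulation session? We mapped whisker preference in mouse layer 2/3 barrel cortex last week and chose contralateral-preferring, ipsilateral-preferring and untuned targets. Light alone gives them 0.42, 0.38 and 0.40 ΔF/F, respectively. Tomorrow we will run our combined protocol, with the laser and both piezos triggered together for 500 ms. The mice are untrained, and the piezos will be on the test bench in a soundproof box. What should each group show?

Use your light-only values of 0.42, 0.38 and 0.40 ΔF/F.

Tuning changes the prediction when photostimulation coincides with real whisker input, which recruits cortical inhibition. Well-driven contralateral cells then give about the sum of their separate responses, whereas untuned and oppositely tuned cells come in around 0.1 ΔF/F under it. Your piezos will be shut in a box away from the animal. They cannot move a whisker, so there is no sensory response to add and no stimulus-evoked suppression to allow for.

An ordinary repeatability check will do.

1. Register the field to last week's image and confirm that the spots land on the chosen somata.

2. Keep the power per cell, pulse duration, baseline and response window the same as in your calibration.

3. Average each group's responses and compare them with its light-only value, setting the tolerance from your normal day-to-day variation.

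4. If a group falls outside that range, inspect focus, targeting, delivered power and trigger timing, as you would in any light-only session.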